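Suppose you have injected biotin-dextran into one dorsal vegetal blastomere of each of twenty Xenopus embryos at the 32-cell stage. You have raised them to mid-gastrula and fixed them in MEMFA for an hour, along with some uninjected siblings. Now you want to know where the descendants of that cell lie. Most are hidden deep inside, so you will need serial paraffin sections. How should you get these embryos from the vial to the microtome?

Your histology training says that a tiny specimen needs about half an hour of xylene, and that more makes it brittle. For these embryos, leave it overnight. They are packed with yolk, which may give up its alcohol slowly, and any alcohol left behind would keep wax out. That explanation is untested, and the reported improvement is one laboratory's qualitative experience, but it is good reason not to judge by diameter alone.

So, give them 24 hours in 70% ethanol, an hour in absolute ethanol and an hour in absolute isopropanol. In the evening, move them into pure xylene at room temperature for **12–16 hours**. Next morning, infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm. Your biotin-dextran will still be detectable with streptavidin–alkaline phosphatase.

Run the siblings first, and look for vegetal yolk that stays put and an unbroken blastocoel roof. If the middle drops out, suspect incomplete dehydration, clearing or infiltration before you think of cutting back the xylene.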